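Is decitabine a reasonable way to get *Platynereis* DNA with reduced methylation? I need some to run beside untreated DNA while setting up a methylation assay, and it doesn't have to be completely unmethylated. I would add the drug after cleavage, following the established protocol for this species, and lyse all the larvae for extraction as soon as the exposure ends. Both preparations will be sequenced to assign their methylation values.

Yes, decitabine suits this job.

These drugs mislead when someone takes abnormal development as proof that methylation has fallen. In early *Owenia* and *Nematostella* embryos, cytidine analogs do plenty of damage and remove little methylation. Even where the loss is real, toxicity complicates any conclusion about development or gene expression.

You, however, are collecting only DNA, right at the end of treatment, from a species and stage in which the drug is known to work. Given to *Platynereis* after cleavage, decitabine removes more than half of the methylation at assayed sites. The larvae go on to die, but yours will already have been extracted, and later death cannot affect that sample. Screening other inhibitors for a gentler one would gain you nothing here.

Raise a solvent control from the same batch, extract both groups in the same way, and sequence them as you intend. Use those values for the sites your assay covers, since the reduction need not be identical everywhere. Go ahead with the usual decitabine protocol.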